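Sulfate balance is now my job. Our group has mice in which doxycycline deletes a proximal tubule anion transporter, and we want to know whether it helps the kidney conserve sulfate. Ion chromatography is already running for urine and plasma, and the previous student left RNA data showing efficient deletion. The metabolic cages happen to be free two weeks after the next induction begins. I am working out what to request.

I will pass on that opening. The RNA tells me nothing about transporter made before deletion, which these slowly renewing cells might keep for weeks. I would rather collect on days 35–36, after giving knockouts and littermates 2 mg/mL doxycycline in 2% sucrose over days 0–10 and 28–30.

I am borrowing those dates from one amino acid carrier, so they need checking at two, four and five weeks, with a fallback booking. Cortex gets its own membrane blot, because mixing in medulla could disguise lingering protein. After normalizing for loading, I will divide knockout by control and subtract from one, looking for about 0.9. Proximal tubule co-staining and blots from the final cohort will back that up.

I also need to load the pathway, or unused capacity may cover the loss. For amino acids, that means a week on 40% casein against isocaloric 18% casein. Sulfur amino acids yield sulfate, so I will pilot those diets and check that they raise sulfate excretion in controls. Every group will be induced at the same age.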